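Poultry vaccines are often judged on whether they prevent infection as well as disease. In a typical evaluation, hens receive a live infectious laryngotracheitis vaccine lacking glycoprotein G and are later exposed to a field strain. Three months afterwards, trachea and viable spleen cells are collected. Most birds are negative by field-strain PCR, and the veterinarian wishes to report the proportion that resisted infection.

Late negative results come both from birds that excluded the virus and from birds that caught and contained it. To help distinguish them, test splenic T cells against glycoprotein G peptides absent from the vaccine, and stain trachea for that protein. Memory may survive when staining has faded. List birds with only reproducible traces as probable controlled or cleared infections, apart from overt cases and wholly negative birds. This approach is borrowed from limited primate evidence, so check it in vaccine-only and known infected hens. Negative findings cannot prove complete resistance.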